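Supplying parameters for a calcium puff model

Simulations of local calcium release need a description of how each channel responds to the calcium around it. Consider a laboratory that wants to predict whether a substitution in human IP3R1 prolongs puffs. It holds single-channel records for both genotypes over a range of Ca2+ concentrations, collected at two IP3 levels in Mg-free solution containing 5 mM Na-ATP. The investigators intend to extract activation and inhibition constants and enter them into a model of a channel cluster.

These records cannot alone supply the constants. Ca2+ sensitivity depends on free ATP, which in cytosol is an estimated 10 to 100 times scarcer than Mg-ATP. With an EC50 near 150 µM, the receptor is saturated in the recording solution, and saturation can make defective inhibition look normal at either IP3 level. The model would inherit that error and predict normal puffs. Obtain its inputs as follows.

1. Record both genotypes at 100 µM Na-ATP and 1 µM IP3 without Mg2+. Expect a similar peak open probability (Po), reached at higher Ca2+.
2. Cover 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Extend the series if needed to define the wild-type falling limb, and assign most replicates to that region.
3. Retain a matched 5 mM ATP series to assess ATP dependence. Verify any genotype difference at 10 µM IP3.
4. Calculate and measure free Ca2+ separately for each ATP level. ATP binds Ca2+ but is a poor buffer at 100 µM, so an appropriate chelator is required.
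5. Fit each limb on its own to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Here A1 and A2 are the asymptotes, K is the half-maximal concentration and p is the slope. An elevated falling limb with an unchanged rising limb signifies selectively weakened inhibition. Use the low-ATP fits as the primary model inputs.
6. Establish that the mutant remains closed without IP3.
7. Test the predictions in intact cells with matched expression, examining puff decay, spontaneous puffs and agonist sensitivity. If only the cells show a defect, revisit the pipette solution.

Support for this procedure is limited to sparse recordings of one site in human type 1 homotetramers. A second inhibitory site exposed by high ATP is an untested proposal and should not be modeled as fact. For other subtypes, determine the ATP EC50 and record near it. Whenever Mg2+ is included, calculate free ATP, since a millimolar total may not saturate.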